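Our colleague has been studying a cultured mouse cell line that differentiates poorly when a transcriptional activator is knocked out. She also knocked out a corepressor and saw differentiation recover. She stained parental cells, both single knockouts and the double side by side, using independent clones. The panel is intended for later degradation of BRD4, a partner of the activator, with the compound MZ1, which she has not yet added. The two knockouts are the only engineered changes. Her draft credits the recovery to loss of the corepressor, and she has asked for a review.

Her comparison is the right one, and the analysis can go ahead as drafted.

Plans for inducible degradation are worth a second look because they often involve fusing a degron to the target. Such a fusion can lower abundance before any inducer is added. A mutant may then be rescued by a shortage that parental cells tolerate, even though every line has the same fusion. In this panel, the knockouts are the only edits. MZ1 binds native BRD4 and requires no tag, and the cells have never received it. There is consequently no fusion to control for, and no extra BRD4 measurement is needed to support her claim.

She should complete the usual steps.

1. Verify both knockouts in each relevant clone by sequencing and, where antibodies exist, by loss of protein.
2. Confirm that all four genotypes began differentiation at similar densities and passage numbers, and apply a single staining threshold to coded images.
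3. Calculate the differentiated fraction in each culture. The rescue is the fraction in the double knockout minus the fraction in the activator knockout from the same run.
4. Estimate uncertainty from independent clones and runs. Several fields from one well do not count as separate replicates.
5. Show the parental line and the corepressor knockout alongside. The former indicates how complete the recovery is, and the latter reveals whether losing the corepressor promotes differentiation generally.
6. Re-express the corepressor at about its normal level in the double knockout, and check that differentiation falls again.

Provided the clones agree and re-expression reverses the effect, she can state that losing the corepressor suppresses the differentiation defect. That finding would not by itself show that the two proteins act on the same genes, so any direct mechanism should be presented as a proposal.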